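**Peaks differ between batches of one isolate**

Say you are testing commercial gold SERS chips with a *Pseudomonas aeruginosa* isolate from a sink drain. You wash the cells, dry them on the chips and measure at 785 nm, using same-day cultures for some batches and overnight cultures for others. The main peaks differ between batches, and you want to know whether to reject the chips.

Check culture age first. On silver colloid, pyocyanin can dominate washed, dried *P. aeruginosa* at 6 hours yet be insignificant in cells from blue-green 24-hour broth. Whether gold chips show this is not established.

Using one chip lot, measure 3, 6 and 24 hour harvests at optical density 0.3, alongside a pyocyanin standard, the filtered last wash and a blank chip. Pigment bands confined to cells are cell-associated. If they appear in the wash, rinse more and retest. If they are absent, try nucleobase standards. As a first remedy, fix harvest time and density, then compare the chips again.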